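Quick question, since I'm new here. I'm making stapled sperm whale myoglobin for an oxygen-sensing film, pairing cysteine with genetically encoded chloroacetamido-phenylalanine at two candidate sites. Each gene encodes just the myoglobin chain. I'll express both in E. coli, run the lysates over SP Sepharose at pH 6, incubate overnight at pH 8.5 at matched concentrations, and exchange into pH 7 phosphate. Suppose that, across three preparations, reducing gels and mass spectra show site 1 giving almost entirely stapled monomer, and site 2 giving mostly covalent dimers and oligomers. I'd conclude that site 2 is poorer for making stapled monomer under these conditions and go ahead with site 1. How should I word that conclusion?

It helps to ask whether anything besides the intended chemistry could produce each result. At site 1, a monomer band alone could be protein that never reacted. However, when cysteine attacks the chloroacetamide group, the protein loses hydrogen chloride, about 36 Da, so your mass spectra distinguish stapled from unreacted monomer. Sperm whale myoglobin also has no native cysteine, which makes the one you introduced by far the likeliest partner.

At site 2, larger species might have been ordinary disulfides formed overnight at pH 8.5, or chains simply sticking together. A reducing, denaturing gel separates both kinds while leaving thioether links intact, and the mass spectra support the covalent assignment. A fusion partner that pairs up could also encourage neighbouring chains to react, but your genes encode only myoglobin, which is normally monomeric.

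Next, consider whether the comparison is fair. Reaction between chains becomes more competitive as concentration rises, so a more concentrated sample could look worse for that reason alone. You have matched the incubation concentrations and used the same procedure, and three preparations make a handling accident unlikely. Some linking could occur earlier, in the cells or on the column, but those steps are part of your production method. Wherever it happens, site 2 still gives less of the product you want.

That is why your phrase "under these conditions" is well chosen. You are comparing practical outcomes, and you do not need to establish why site 2 behaves differently to choose between them.

With those results, you can confidently go ahead with site 1. Write: "Across three preparations under the same expression, purification and incubation conditions, site 1 gave almost entirely stapled monomer, whereas site 2 gave mainly covalent dimers and oligomers, as assessed by reducing SDS-PAGE and mass spectrometry. Site 2 was therefore poorer for producing stapled monomer under these conditions, and site 1 was selected."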